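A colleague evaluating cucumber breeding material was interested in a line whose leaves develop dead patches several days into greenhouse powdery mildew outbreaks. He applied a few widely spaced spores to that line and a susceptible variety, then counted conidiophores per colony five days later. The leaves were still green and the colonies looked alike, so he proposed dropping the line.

He should retest first. Sparse spores can delay necrosis, so counting on green leaves may miss resistance that accompanies tissue death. He should inoculate both lines at about 100 conidia/mm², retaining a sparse set for comparison. On day seven, he should stain leaves and count conidiophores in random fields, dead and empty ones included. Since colonies run together, he should divide by the total area examined. These settings come from one Arabidopsis mutant, so he needs a cucumber pilot to check the dose and place the harvest about three days after lesions appear.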